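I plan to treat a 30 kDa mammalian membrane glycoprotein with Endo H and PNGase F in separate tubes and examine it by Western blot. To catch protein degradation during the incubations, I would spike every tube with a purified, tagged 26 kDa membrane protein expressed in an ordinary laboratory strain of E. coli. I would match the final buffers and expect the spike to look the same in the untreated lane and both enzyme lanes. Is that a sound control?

Most people would simply line up the spike across the three lanes, and that is the right thing to do here.

There is a circumstance in which two successful digests need not line up. A small membrane protein carrying an Endo H-sensitive glycan can run slightly higher after Endo H than after PNGase F. The evidence is thin and comes from fly rhodopsin. The GlcNAc left by Endo H is the likely reason, although PNGase F's conversion of the glycosylated asparagine to aspartate could also account for it.

Your spike comes from ordinary E. coli, so it was never N-glycosylated. It has no sugar to leave behind and no glycosylated asparagine to convert, and it should run identically in both digests. Any allowance for a small gap applies only to your mammalian target.

Incubate the untreated tube alongside the others, load equal amounts and probe for the tag. If the spike fades or yields smaller fragments, investigate degradation or sample loss. The control is sound, so use it as planned.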